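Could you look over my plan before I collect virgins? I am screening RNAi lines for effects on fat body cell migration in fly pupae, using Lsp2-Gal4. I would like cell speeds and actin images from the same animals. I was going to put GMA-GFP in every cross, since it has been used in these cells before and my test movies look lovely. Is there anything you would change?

Build the crosses around LifeAct-GFP instead. With your driver it leaves speed without significant change, whereas GMA-GFP and Utrophin-GFP both perturb it. Only Utrophin-GFP gives itself away through abnormal actin, so lovely movies and previous use cannot clear GMA-GFP. Even a modest shift matters when real hits may differ by just 15%.

Insertions may behave differently, so before screening, film about 20 nuclear mCherry pupae with LifeAct-GFP and 20 without, matching region and frame interval. Compare nuclear speeds using one mean per pupa, and proceed if the confidence interval excludes a troublesome shift.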